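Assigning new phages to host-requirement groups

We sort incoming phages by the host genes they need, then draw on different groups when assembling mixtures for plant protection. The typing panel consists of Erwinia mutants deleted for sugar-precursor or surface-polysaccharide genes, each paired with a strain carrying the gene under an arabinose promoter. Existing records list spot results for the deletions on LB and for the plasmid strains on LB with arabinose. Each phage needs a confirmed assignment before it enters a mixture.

1. Test each deletion, carrying empty vector, on the same arabinose medium as its complemented partner. The sugar alone can restore infection, so existing records cannot credit the gene. Do this even if no bypass is known and measured polysaccharide stays low, since a little receptor may suffice.
2. Include the wild type, and run all three strains without arabinose too. This separates medium effects from gene effects.
3. Titer every phage, dividing by its wild-type titer on the matching medium. Phages using the same polymer can respond differently.
4. Confirm an assignment when the complemented strain exceeds the empty-vector strain, crediting only that gain. If both are equally sensitive, retest with a native promoter, because the result is uninformative.
5. Try the plain deletion on galactose and other sugars, and record any rescue. The gene still matters, but resistance depends on the medium, so the grouping may not hold on plants.
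6. Leave untested assignments provisional when choosing mixtures. Evidence for sugar rescue is narrow, and not every mutant shows it, so check each one.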